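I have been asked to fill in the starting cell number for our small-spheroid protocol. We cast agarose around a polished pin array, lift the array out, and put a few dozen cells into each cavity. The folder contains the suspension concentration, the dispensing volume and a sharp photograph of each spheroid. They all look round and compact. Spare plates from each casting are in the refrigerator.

Most people would multiply concentration by volume, and that was my first impulse. But that only gives me a ceiling. Lifting the pins can roughen the gel enough to snag cells for days, however polished the metal and however non-adhesive the agarose. The photographs cannot reassure me, since the cells that did descend would round up anyway, and the others would be out of focus.

I need two counts. For delivery, I will count about ten test dispenses from a stirred suspension. For losses, I will seed fluorescent cells into several spare wells per casting and, at a fixed starting time, focus all the way from rim to floor. The starting number is cells delivered minus cells outside the aggregate. Counting nuclei in a few young aggregates will check my subtraction.

Losses could approach half, but the evidence for that is too thin to borrow a correction factor. I will enter seeded and measured numbers separately, with standard deviation, well count and time. The old runs get "cells seeded per well; incorporation not measured."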